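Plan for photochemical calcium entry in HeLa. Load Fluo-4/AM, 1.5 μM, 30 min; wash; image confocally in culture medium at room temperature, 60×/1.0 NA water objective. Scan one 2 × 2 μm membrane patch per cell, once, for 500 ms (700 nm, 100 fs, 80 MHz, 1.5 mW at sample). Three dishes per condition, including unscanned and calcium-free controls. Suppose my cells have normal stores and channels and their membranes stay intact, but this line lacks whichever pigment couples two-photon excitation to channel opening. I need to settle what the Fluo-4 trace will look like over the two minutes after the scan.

For Fluo-4 to brighten, calcium has to reach the cytosol from the medium or from the stores. With the membrane intact and the coupling pigment missing, both the leak and the intended channel route are closed, so the question is whether the light can move calcium some other way.

Heating is one candidate, since a jump of several degrees can affect channels and stores. But water absorbs only about 0.006 per centimetre at 700 nm, so 1.5 mW deposits roughly a nanowatt over a micrometre of focal depth, and that heat diffuses away within microseconds. The rise should be of the order of a thousandth of a degree. Even allowing a hundred times more absorption by the cell and medium, it would be far too small, and HeLa cells have no strong absorber such as melanin.

The pulses could also injure nearby endoplasmic reticulum and release stored calcium without breaching the plasma membrane. However, each carries only about 19 pJ, giving a peak intensity of roughly 10¹¹ W/cm², well below optical breakdown. Direct laser release from stores generally uses substantially higher power aimed inside the cell. A single scan of a peripheral patch makes that unlikely, and a rise persisting in calcium-free medium would reveal it.

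Finally, the dye could hide a signal by bleaching. The scanned volume is a tiny fraction of the cell, though, and fresh dye diffuses back within about a second, so any dip would be local and brief.

I'd expect an essentially flat trace for the whole two minutes, with F/F₀ staying near 1 and resembling the unscanned and calcium-free controls. You may see a momentary artefact during the scan, slight drift from imaging or an occasional spontaneous transient, but no consistent rise following the scan. Adding ionomycin at the end would confirm that the cells could have reported one.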